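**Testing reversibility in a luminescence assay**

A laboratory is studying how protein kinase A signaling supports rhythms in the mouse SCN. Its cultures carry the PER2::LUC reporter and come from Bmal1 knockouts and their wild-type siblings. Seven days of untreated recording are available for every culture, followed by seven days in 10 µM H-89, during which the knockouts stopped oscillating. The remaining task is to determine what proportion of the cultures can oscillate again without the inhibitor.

Most people would change the medium once and wait, reasoning that H-89 is reversible. This works for wild-type tissue, but it leaves most knockouts arrhythmic and makes their capacity to recover look far too low. They generally restart after a second change.

Begin by moving each membrane onto 1.2 mL of warmed, drug-free medium with 0.1 mM luciferin in a clean dish. Seal it and follow luminescence at 36 °C for three to seven days. Then repeat the whole transfer and collect at least seven more days of data. Extra rinses on the first day are an untested substitute. Wild-type and vehicle groups need matching transfers, while knockouts moved into fresh H-89 reveal any effect of handling.

After correcting for drift, count a culture as recovered if it peaks repeatedly at intervals resembling its own baseline. State the proportion after each transfer, and defer any claim of lasting suppression until the end. This pattern is only qualitatively described and remains unexplained, so those two proportions also show whether it holds in your cultures.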